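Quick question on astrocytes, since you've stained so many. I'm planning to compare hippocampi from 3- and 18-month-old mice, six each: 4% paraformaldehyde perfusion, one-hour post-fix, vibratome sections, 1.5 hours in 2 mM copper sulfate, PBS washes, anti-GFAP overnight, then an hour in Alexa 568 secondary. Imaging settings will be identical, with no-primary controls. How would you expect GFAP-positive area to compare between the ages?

Hippocampal astrocytes already express plenty of GFAP in young adult mice. With age, they generally make more of it and their main processes thicken, with little change in cell number. Both changes put more pixels above a fixed threshold, provided the preparation reports them faithfully.

One concern is that copper sulfate could suppress the wanted signal along with autofluorescence. Copper can quench fluorophores, particularly at higher concentrations or when applied after labelling. Here it is used at a modest 2 mM and washed out before either antibody is added, so Alexa 568 should meet very little of it, and no fluorescent protein needs to survive the treatment. GFAP is also an abundant, robust filament antigen. To erase the age difference, copper would have to abolish much of the antibody binding or act preferentially on old tissue, and neither is likely.

The opposite concern is residual lipofuscin, which accumulates by 18 months and emits in the Alexa 568 channel. It could inflate the aged area, but copper reduces it, and what remains forms granules that look quite different from branching astrocytes. No-primary sections from each age, analysed at the same threshold, will show its contribution, which should be small beside the GFAP signal.

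The expected result is a larger GFAP-positive area fraction at 18 months than at 3 months, with brighter, thicker processes. The increase will probably be moderate and vary by layer, so matched subregions and imaging depths should be compared. It would reflect greater GFAP expression and astrocyte hypertrophy without implying more astrocytes, and the protocol is suitable as planned.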